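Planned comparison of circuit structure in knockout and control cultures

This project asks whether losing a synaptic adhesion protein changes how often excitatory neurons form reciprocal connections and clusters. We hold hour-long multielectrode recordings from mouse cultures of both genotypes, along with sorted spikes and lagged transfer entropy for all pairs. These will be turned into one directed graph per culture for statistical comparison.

Remove negatively correlated pairs before building any graph. Transfer entropy can be large when a target goes quiet after a source fires, and these largely unconnected pairs may occupy many top ranks. If their prevalence differs by genotype, they could masquerade as altered wiring.

For each pair, we will subtract the target's firing probability after source silence from its probability after a source spike. Only pairs with a positive difference will remain eligible, and each culture's proportion of high scorers failing this test will be reported. This step can improve recovery more than subtracting background coordination does.

An ill-chosen lag can also make a real synapse fail. Where delays are heterogeneous and timing is precise, we will first examine a range of lags at roughly millisecond resolution and judge direction at the cross-correlation peak. Because that combined procedure has not been validated, we will check it on networks of known wiring simulated to match each genotype's activity.

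Reciprocity and clustering will then be compared at equal edge density, with cultures as replicates and edges treated as putative.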